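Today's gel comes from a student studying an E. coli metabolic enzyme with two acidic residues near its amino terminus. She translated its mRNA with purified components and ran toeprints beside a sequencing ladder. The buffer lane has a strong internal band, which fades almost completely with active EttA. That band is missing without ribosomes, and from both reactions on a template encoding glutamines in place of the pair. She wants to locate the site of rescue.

Before we count nucleotides, ask whether this assay can see the ribosomes we care about. It reports only those still attached to the message. Early acidic residues can destabilise ribosomes, so some EttA-dependent sites give no band in buffer, probably because the ribosomes have left. In that event you would add EttA-EQ2, the ATPase-deficient mutant that can hold them at the site even though it catches some at initiation. You would compare it with buffer and active protein on native and neutralised messages.

Now look at her buffer lane. The band is already there, so these ribosomes stay put long enough to be detected. It requires ribosomes, it requires the acidic pair, and active EttA clears it. The ordinary reading is correct: this is a stable stall that EttA rescues, and she has no need to purify a mutant.

So we read the band against the ladder and go back 15–16 nucleotides to find the P-site codon. That may be an acidic codon or its neighbour, which is why she should finish with single substitutions in a reporter to learn which residue matters.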